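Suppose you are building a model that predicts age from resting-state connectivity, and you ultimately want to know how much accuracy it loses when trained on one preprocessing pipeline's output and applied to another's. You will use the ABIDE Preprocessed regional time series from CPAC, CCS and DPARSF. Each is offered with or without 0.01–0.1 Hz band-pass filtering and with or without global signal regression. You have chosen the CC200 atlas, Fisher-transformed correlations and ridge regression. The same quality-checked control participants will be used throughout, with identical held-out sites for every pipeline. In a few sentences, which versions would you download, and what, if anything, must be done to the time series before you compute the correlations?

The quantity I want is the accuracy lost when only the pipeline changes, so I need to know which other differences could rival it. With about 200 regions there are nearly 20,000 edges, and ridge regression sums small contributions across them. Independent errors will partly cancel, whereas coherent shifts can accumulate.

Global signal regression is that kind of shift, plausibly moving the average correlation by a few tenths. Mismatching it could swamp the pipeline effect, so it must be held constant. Leaving it out also avoids suppressing some of the differences between the pipelines' own nuisance corrections.

Filtering costs some information. A six-minute scan with a 0.09 Hz bandwidth holds roughly 65 independent samples, giving an uncertainty near 0.13 on each Fisher value. However, all three pipelines start from the same scan, so much of that noise is shared. The filter also gives sites with different repetition times a common frequency range. I could filter the unfiltered versions myself, but that would erase implementation differences that belong in the comparison.

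Discarding different numbers of initial volumes changes perhaps four samples in 180, which should move correlations by only about 0.02, and is again part of each pipeline. Different signal units and baselines cannot matter, because Pearson correlation already removes each region's mean and scale. Further nuisance regression could reintroduce filtered frequencies and would alter the products I am comparing.

Poor coverage is harder to dismiss, since a single empty region leaves about 200 correlations undefined.

I would download the band-pass filtered CC200 series without global signal regression, labelled filt_noglobal, for all three pipelines, and compute correlations directly, with no further filtering, detrending or standardizing. My two checks would be that region labels match across pipelines and that no series is constant or missing, dropping any affected region everywhere. I am confident this gives a fair comparison, although the size of the loss remains open.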